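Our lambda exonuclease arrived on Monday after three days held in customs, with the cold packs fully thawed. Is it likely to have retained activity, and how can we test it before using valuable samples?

It has probably kept most of its activity. Enzymes in 50% glycerol usually tolerate a few days at room temperature, although a hot warehouse is less forgiving. Store it at -20 °C and send the supplier a photo of the package now, since they will often replace a delayed shipment.

You can test it in an afternoon:

1. Linearize a plasmid with a restriction enzyme that leaves blunt ends, then purify it. This gives the 5′ phosphates the enzyme prefers, which ordinary PCR products lack.
2. Set up 50 µl reactions with 1 µg of DNA in the supplied buffer, using 5, 1, 0.2 and 0 units. Include the same series with a trusted lot if you can, because excess enzyme hides partial loss.
3. Add a separate reaction with uncut supercoiled plasmid and 5 units, which should remain largely intact.
4. Incubate for 30 minutes at 37 °C, add EDTA to 10 mM, and heat for 10 minutes at 75 °C.
5. Run an agarose gel. The linear band should disappear at 5 units and persist increasingly at lower doses. A faint smear of leftover single-stranded DNA is normal.

If the two lots match, use it as usual. If it is about twofold weaker, you can compensate with more enzyme, keeping it within 10% of the reaction volume. If nothing digests, repeat with fresh buffer, since the enzyme needs magnesium and a pH near 9.4. Replace it if it still fails or is much weaker than the trusted lot.

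For nascent strand preparations, where incomplete digestion can masquerade as signal, also run your full protocol on spare sheared, heat-denatured, kinase-treated genomic DNA. Check by qPCR that both a GC-rich locus and your background locus are depleted as well as usual. When you move to real samples, digesting a small aliquot alongside with linear plasmid added will reveal any inhibitors carried over from the prep.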